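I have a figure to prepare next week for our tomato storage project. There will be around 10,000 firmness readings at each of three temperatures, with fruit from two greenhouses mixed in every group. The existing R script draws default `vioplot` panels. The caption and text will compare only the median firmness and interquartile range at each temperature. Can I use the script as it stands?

Fruit from two greenhouses makes me pause, because each panel could contain two overlapping groups. I know that default `vioplot` renders equal Gaussian groups as a single bulge when they are about 2.5 within-group standard deviations apart, and that a big sample doesn't rescue it. If my job were to say how many firmness peaks there are, I would run the dip test on unrounded readings and redraw with `MDplot` or `geom_violin` before committing myself.

But what will we actually claim? The comparison is confined to medians and interquartile ranges. Those come from the box inside each violin, which is calculated from the ranked readings. Whatever the outline does with a valley, it cannot move the median marker or the box edges. Finding two modes would leave every number in the caption unchanged.

So the script already does what this job needs. I'll run it unaltered, put the three temperatures on a common firmness axis, and write the comparison from the medians and quartiles in the boxes.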